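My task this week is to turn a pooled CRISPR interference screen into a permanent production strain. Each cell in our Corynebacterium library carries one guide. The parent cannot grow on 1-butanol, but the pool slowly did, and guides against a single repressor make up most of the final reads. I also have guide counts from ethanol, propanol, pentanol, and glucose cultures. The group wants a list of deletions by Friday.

These counts behave like transposon data. I calculate log2(final abundance/initial abundance), combine guides by gene, and center the typical gene on zero. Since that baseline is a nongrowing cell, my winner could be a dreadful grower. With one guide per cell, I also haven't tested relieving two repressors together.

So I want the modest hits too. I'll start with regulators above 1 in fitness and 4 in t-score, checking that independent guides agree, since those cutoffs come from transposon work. A convincing partner would be strongly enriched on another alcohol but not glucose. Its neighboring operon should offer a complementary step, with negative scores on alcohols the parent uses. I must also allow for knockdown spreading to downstream genes.

Friday's list will contain three in-frame deletion strains: winner, partner, and both. A partner that does nothing alone may still be necessary, so the double won't wait.

I'm assuming the pathway is present but repressed, and pairing has little precedent. I'll compare lag, rate, and final density against the parent in replicate on each alcohol, preferring a single if it ties.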